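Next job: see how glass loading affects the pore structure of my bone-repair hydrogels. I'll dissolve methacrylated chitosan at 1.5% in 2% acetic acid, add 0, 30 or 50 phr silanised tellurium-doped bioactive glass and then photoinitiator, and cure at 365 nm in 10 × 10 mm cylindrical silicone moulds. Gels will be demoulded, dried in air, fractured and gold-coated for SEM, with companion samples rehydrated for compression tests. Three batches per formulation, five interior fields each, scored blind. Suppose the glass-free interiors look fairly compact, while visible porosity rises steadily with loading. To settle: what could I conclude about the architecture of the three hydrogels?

These gels are roughly 98% liquid, and SEM shows only what remains once that has gone. During air drying, capillary forces pull the soft network together, and the chitosan chains hydrogen-bond into a dense solid a small fraction of its original volume.

Could the ranking survive if all three shrink? Only if they collapse alike, and rigid glass particles resist shrinkage, prop open gaps and leave holes when pulled out during fracture. More glass would therefore give more visible porosity even if the wet networks were identical. Replicates and blind scoring would simply reproduce that artefact.

So I could conclude that glass changes the air-dried structure, but not that it makes the hydrogels more porous, or that the glass-free gel is compact when wet. The compression samples are affected too, since collapsed gels may not fully reswell.

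I'll change the preparation to confocal imaging of labelled, hydrated gels for micron-scale pores, with critical-point drying or cryo-SEM after high-pressure freezing for finer detail. Freeze-drying would suit a dry scaffold, though its pores largely reflect ice crystals. Compression tests will use never-dried gels.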